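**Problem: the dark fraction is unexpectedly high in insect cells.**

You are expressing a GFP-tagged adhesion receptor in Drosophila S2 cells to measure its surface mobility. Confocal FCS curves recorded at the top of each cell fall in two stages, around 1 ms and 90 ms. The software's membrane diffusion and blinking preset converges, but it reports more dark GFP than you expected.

The preset treats the millisecond stage as blinking, overlooking receptor on internal membranes within the roughly 2 µm deep focus. This pool can contribute without any free GFP. Refit with surface 2D diffusion plus internal 3D diffusion:

G(τ) = (1/N)[1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)√(1 + τ/(s²τfast)))] + G∞

Start the photophysical time τT at 5–10 µs, and fix the focal aspect ratio s by calibration. Then double the pinhole diameter. If τfast lengthens, it reflects diffusion. If it barely moves, keep the blinking interpretation.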